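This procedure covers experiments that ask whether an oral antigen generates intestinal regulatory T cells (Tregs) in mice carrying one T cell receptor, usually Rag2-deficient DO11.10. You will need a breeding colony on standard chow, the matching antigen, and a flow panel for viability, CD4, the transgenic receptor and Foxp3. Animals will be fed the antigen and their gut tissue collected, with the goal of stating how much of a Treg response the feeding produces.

The Foxp3+ percentage measured after feeding reflects both the Tregs that a tissue would hold anyway and any change due to antigen. Chow-fed Rag2-deficient DO11.10 mice never given ovalbumin have no Tregs in the thymus and only a trace in the spleen. Nevertheless, their Foxp3+ percentage among CD4+ T cells can be above wild-type levels in the small intestinal epithelium and in the lamina propria of both small and large intestine.

Why are those cells there? Diet plays a part, but the mechanism is unsettled. The receptor may cross-react with food or microbial antigens, or a few cells sustained by chow-dependent metabolites may fill a niche that has no competing Tregs. The steps below are the same under either explanation.

1. **Survey your untreated colony.** On the usual diet, compare your gut site with the spleen, scoring Foxp3 among live CD4+ cells with the transgenic receptor. A clear gut excess exposes background. Results are mixed across labs, and the pattern isn't established for other receptors, so do this for each line you use.
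2. **Choose the base diet early.** If you need a lower background, introduce purified casein diet before weaning. It reduces, but does not eliminate, these cells in small intestinal lamina propria and mesenteric nodes. A reduction in the colon or epithelium isn't established.
3. **Include mice on that base diet without antigen, and collect the same gut tissue.** This is the essential control, because thymus, spleen and even mesenteric nodes can miss what the intestine contains.
4. **Record numbers alongside frequencies.** Tregs can form a large share of very few CD4+ cells.
5. **Consider a transfer if you must demonstrate conversion.** One workable design puts sorted naive Foxp3-negative cells into congenically marked wild-type hosts before feeding, which separates new donor Tregs from existing ones.
6. **Calculate fed minus control for each gut site.** This accounts for the background, so use that difference as the response to antigen.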